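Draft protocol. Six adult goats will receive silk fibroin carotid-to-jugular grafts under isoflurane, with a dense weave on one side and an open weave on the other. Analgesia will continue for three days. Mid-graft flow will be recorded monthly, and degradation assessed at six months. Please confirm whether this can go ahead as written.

Comments. Two channels that substitute for one another are being put at risk simultaneously. Should both tighten, fluid backs up into the tissue that they drain, in this case the brain. Other engineered grafts and ePTFE can narrow both goat jugulars within about four weeks and cause cerebral edema. If silk does too, animals could be lost around the first scan, long before degradation is assessed. Evidence from different groups is mixed, and silk needs its own check. Please revise as follows.

1. Implant one graft per goat, preserve the other jugular, and reconsider group sizes.
2. Randomize weave and side.
3. Image both veins and the graft weekly, including the venous anastomosis.
4. Obtain prompt veterinary review for bilateral narrowing, even with good flow.
5. Treat head swelling, dullness, head pressing, ataxia, blindness or seizures as emergencies.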